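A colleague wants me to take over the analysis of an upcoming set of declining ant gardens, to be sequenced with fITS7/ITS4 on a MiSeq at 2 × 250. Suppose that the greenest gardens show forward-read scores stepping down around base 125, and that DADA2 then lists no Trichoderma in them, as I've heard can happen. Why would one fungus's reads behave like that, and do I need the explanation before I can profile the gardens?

The reason for the step is still an open question. The sequencer may be running off the end of short templates, or it may be meeting a motif that is hard to read. I can't write down either as the cause.

The consequences are clear, though. Those poor reads come from Trichoderma's own DNA, with median quality slipping from about Phred 35 to 25. Their tails get otherwise good pairs rejected at filtering or merging, and the other fungi swell to fill the table. Raising maxEE probably won't rescue them, as the pairs that already pass hardly ever merge.

I don't need the mechanism to fix this. Cutting each read where its quality gives way takes Trichoderma from virtually no merged pairs to roughly four out of every five.

So every garden's raw files will go through Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20. Primers come off next, and then I'll use filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50 before denoising and merging. I'll describe the drop as unexplained and build the profiles from the trimmed reads.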